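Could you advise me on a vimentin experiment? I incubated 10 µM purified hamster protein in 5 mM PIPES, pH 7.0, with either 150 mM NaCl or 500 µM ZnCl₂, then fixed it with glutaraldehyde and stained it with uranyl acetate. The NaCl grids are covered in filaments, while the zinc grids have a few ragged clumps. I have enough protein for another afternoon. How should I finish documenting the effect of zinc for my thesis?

Spend that afternoon at a light microscope. Zinc can produce long, thick vimentin bundles while leaving grids almost bare, even after fixation. They probably fail to stick or get washed off, although this is unproven.

The essential change is to assemble the protein where you will image it. Put 5 µL of 10 µM vimentin on a glass slide, mix in 5 µL of 1 mM ZnCl₂, and add a coverslip. Leave it for 15 minutes at room temperature without letting it dry. Do not wash it. Survey wide fields by differential interference contrast.

Include slides with no added salt, zinc alone, and protein with 2.5 mM final zinc, where bundling is best established. To confirm that fibres contain protein, repeat with FITC-labelled vimentin mixed 1:4 with unlabelled protein and image by confocal fluorescence. Also spin a parallel reaction at 100,000 × g for 30 minutes and run both fractions on a gel. Abundant pelleted vimentin would suggest that your grids missed the product.

Keep your NaCl micrographs, since resolving single filaments requires electron microscopy.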